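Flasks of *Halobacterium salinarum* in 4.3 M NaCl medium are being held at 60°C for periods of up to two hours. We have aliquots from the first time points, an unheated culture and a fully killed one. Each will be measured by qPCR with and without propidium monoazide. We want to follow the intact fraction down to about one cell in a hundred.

First make spheroplasts with 5 mM EDTA in 2 M NaCl, 25 mM KCl and 15% sucrose, and pair this with a roughly 580 bp target.

To see why, let f be the intact fraction and b the fraction of dead-cell targets escaping the dye. The dye-induced delay obeys 2^−ΔCt ≈ f + b(1 − f), which approximates f only when b is much smaller. In brine, b is a few percent, swamping your goal. Sucrose permits lower salt, EDTA disaggregates the S-layer, and longer targets catch more dye, together bringing b below about 0.1%. Confirm that killed cells shift at least 10 cycles and live cells hardly at all.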